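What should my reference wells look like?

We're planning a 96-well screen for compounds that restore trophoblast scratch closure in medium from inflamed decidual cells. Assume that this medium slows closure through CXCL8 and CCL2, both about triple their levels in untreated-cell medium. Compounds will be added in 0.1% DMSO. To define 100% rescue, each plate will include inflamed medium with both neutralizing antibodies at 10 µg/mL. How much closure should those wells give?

Best answer. You're treating the strongest inhibition as though it must give the fullest recovery. That holds only if less signal is always better. When a process runs best on a moderate amount, recovery rises with inhibition and then falls again as the cells run short.

Untreated-cell medium represents your moderate amount, and 10 µg/mL is likely to take the chemokines far below it. Those wells may close little faster than inflamed medium alone. Your scale would then shrink to almost nothing, making noise and feeble compounds look like impressive hits.

Trophoblasts probably require some CXCL8 and CCL2 to migrate, even though an excess slows them. This rests on limited evidence, but near-complete blockade can slow even control cultures. Define 100% using untreated-cell medium with isotype and DMSO, and find an antibody reference that removes only the excess. Before screening, run each antibody singly and the pair at 0, 0.125, 0.25, 0.5, 1 and 2 µg/mL in both media, with matched isotype wells. Keep the steps close, since one doubling can lose the rescue. Use the lowest dose that approaches normal closure without slowing the control, and retitrate for batches with different chemokine levels.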